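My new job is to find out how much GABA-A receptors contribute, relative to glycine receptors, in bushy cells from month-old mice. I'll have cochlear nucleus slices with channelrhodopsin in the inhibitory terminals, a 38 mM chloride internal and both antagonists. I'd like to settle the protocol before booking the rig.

Most people would hold at −60 mV and compare amplitudes before and after strychnine. But GABA-A currents can reverse 10–15 mV negative to glycine currents in one cell, which would shrink GABA's apparent share there. Findings vary by lab, so I'll measure both reversals in roughly five bushy cells, alongside drift controls. Comparing current-voltage slopes should remove the driving-force bias, though nobody has benchmarked that in this preparation. Unless my reversals clearly match, I'll record both curves in every cell and compare their slopes at −60 mV.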